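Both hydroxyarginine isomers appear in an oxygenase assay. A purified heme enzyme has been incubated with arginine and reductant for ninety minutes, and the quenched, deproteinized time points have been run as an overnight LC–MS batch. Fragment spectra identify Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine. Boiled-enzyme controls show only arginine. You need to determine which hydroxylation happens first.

One isomer may be forming from dihydroxyarginine, even in the autosampler. Spontaneous reversion lowers the dihydroxy signal and can make a sequential enzyme seem indiscriminate. Boiled controls lack the compound that decays, so they cannot detect it.

1. Repeat the assay with an internal standard and a short, fixed wait before each injection. Quantify the isomers by fragments validated with standards.
2. Perform the key test by reinjecting the same vials after a few hours, one day and one week at room temperature. An isomer that gains while dihydroxyarginine declines is being made nonenzymatically.
3. Fit the calibrated decline to D(t) = D₀exp(−kt), and divide isomer gained by D lost to obtain f. Compare fresh isomer levels with f·k·∫D dt over incubation and handling. A large remainder suggests another route, though k may differ before quenching.
4. Test each isomer as a substrate, and look for one that lags dihydroxyarginine at early times.

This explanation rests on limited evidence, and growth during storage does not rule out some direct formation. Label any breakdown arrow as proposed.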